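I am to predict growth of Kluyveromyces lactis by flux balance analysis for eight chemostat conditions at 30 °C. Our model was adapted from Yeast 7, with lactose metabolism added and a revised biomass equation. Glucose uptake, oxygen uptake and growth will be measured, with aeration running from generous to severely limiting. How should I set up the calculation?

I will be maximizing an output over an inherited network while squeezing one of its main inputs. An optimizer treats every listed reaction as real. When the legitimate route runs short, it takes any mistaken one that pays, so an error can be invisible at one end of a series and dominate the other.

Here the squeezed input is oxygen. In Yeast 7, a loop through an unsupported mitochondrial aspartate transporter, r_1117, inflates growth at high glucose-to-oxygen ratios, probably by providing energy without respiration. I can only suspect that our adaptation does likewise, but if so, I would underestimate how much air this yeast needs.

I'll fix both uptakes at their measured values, then search for the transporter by its equation, since identifiers may have changed. If it's there, I'll run all eight conditions with and without its bounds at (0, 0), keeping the true aspartate-glutamate exchanger. On a plot of predicted minus measured growth against the uptake ratio, a shared fault should appear as an excess at the high end that the block reduces. For any excess left there, I'll trace loops in a flux-minimized solution before touching ATP maintenance.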